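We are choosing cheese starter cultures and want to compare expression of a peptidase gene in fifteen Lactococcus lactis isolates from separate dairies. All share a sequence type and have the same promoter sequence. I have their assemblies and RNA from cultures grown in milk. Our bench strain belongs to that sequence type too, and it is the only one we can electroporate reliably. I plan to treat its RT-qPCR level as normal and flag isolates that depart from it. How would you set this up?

Find out first whether your bench strain deserves to define normal. Being the only one that electroporates well suggests that it may lack a restriction-modification system found in the others. Such systems cut incoming DNA and methylate the cell's own, sometimes changing transcription. In lactococci they are often on plasmids, so a shared sequence type is no assurance. You could end up flagging most of the collection when the unusual strain is your reference.

Begin by comparing restriction-modification genes across all sixteen genomes, including plasmid contigs. Check for frameshifts and premature stops, since a database hit may be a broken gene.

For any system that differs, establish that it is active. Choose an enzyme blocked by its methylation and digest genomic DNA from each strain. Protection indicates an active carrier, and cutting indicates a noncarrier.

Next, inspect the region directly upstream of the peptidase gene for the recognition motif. Methylation-aware sequencing can identify an unknown motif and confirm modification there.

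Then write down the expected split. At a lineage prevalence of p, about 15 × p isolates will be carriers. If p were 0.8, twelve could differ from a noncarrying reference for one shared reason.

Before committing your samples, run serial cDNA dilutions from one carrier and one noncarrier. An F-fold rise means a Cq that is log2(F) cycles earlier at full efficiency. Pick dilutions that keep both in the linear range.

Finally, include those two on each plate and compare normalized values by carriage, with isolates as the replicates. If noncarriers fail to cluster with a noncarrying bench strain, investigate other causes.

I have no evidence that methylation affects this peptidase, and expression could be higher, lower or unchanged. If it does track carriage, define normal from the majority group. If all strains share their active systems, your original plan stands.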